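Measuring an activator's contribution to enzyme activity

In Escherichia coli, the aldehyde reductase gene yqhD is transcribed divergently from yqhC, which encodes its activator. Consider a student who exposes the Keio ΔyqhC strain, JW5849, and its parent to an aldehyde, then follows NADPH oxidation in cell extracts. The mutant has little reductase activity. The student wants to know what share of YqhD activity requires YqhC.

A library knockout lacks everything between its construction primers' homology arms, whatever its name says. In JW5849, that stretch includes the beginning of yqhD. Low activity is thus expected with or without regulation, and neither replication nor cassette excision helps. The strain must be reported as a combined disruption.

Before interpreting any such mutant, locate the arms in the parent genome, or sequence both cassette junctions. Compare the interval with currently annotated genes and control elements on both strands. Where it reaches the target or its promoter, build and sequence a deletion confined to the regulator's coding region. If control boundaries are uncertain, check that deletions with two different starting points agree.

Assay the rebuilt strain beside the parent, a yqhD knockout, knockouts of co-regulated genes and an unrelated strain carrying the same cassette. Provided other reductases contribute equally throughout, the dependent share is (parent − rebuilt mutant)/(parent − yqhD knockout). Confirm rescue by yqhC alone on a plasmid.

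How far JW5849 distorts this share is unknown. Assaying it beside the rebuilt strain would show you.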